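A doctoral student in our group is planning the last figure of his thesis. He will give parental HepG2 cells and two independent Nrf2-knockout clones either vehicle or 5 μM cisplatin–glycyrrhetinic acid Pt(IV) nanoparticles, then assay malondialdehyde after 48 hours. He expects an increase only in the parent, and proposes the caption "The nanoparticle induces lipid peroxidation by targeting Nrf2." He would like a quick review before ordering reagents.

His prediction is sound, but the caption would not follow from it. Both clones may receive less active drug. The prodrug needs reducing, Nrf2 governs cellular reductants, and slower activation is the likeliest cause of a flat response. A second clone would share that weakness.

The essential addition is a time course in all three lines, measuring total cellular platinum for uptake and using liquid chromatography–mass spectrometry to follow intact prodrug and released ligand. He needs this regardless of glutathione content, because reduction can run through protein cysteines. Equal values would support his caption, while lower ones would require matching active-drug exposure first.

He should also add free cisplatin to his first plate, along with dose-matched ligand and the two combined, and show raw baselines. Cisplatin should still raise peroxidation in the knockouts, but the strength of that response differs between labs, so he must see it for himself.

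I recommend ordering for the expanded design and using the working caption "The response is absent in Nrf2-knockout cells."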